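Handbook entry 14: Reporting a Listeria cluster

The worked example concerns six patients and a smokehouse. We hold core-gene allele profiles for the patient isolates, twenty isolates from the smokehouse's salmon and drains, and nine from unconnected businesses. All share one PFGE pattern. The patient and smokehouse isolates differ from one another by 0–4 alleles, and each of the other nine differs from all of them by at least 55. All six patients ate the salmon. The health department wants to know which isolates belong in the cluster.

1. Compare the spread within the cluster with the distance to the nearest outsider. Cutoffs and UPGMA can admit an unrelated isolate when it lies as close to members as they lie to each other. That situation calls for judging clades on a rooted neighbor-joining tree from combined or assembly-based calls. Here the spread is four alleles and the gap is at least 55, so the routine procedure applies.

2. Check that the profiles are nearly complete, because uncalled loci can hide differences.

3. Apply the usual seven-allele cutoff. It includes the patient and smokehouse isolates and excludes the other nine by a wide margin.

4. Draw the standard UPGMA dendrogram and report the distances beside it. With such a gap, another algorithm is unlikely to change membership.

5. Run the customary confirmation by whole-genome MLST or SNPs, since core profiles cover only part of the genome.

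6. Report the 26 isolates as one cluster, citing the food histories, because attribution rests on exposure as well as genetic similarity.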